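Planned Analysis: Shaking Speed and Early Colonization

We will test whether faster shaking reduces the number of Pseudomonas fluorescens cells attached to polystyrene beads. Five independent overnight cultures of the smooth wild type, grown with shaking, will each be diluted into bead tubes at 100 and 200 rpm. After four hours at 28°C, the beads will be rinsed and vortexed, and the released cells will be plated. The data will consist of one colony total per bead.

Total counts will be analyzed directly. Separate scoring of colony types is needed when a wrinkly strain, such as a wspF mutant, bears a matrix cost that lets smooth derivatives spread in shaken broth. This experiment uses the smooth wild type, which has no such overproduction to lose.

CFU per bead will equal the colony total multiplied by the dilution factor and recovery volume, divided by the volume plated. Speeds will be compared by a paired t-test on log-transformed CFU, pairing by culture, and the fold change will be reported with its confidence interval.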